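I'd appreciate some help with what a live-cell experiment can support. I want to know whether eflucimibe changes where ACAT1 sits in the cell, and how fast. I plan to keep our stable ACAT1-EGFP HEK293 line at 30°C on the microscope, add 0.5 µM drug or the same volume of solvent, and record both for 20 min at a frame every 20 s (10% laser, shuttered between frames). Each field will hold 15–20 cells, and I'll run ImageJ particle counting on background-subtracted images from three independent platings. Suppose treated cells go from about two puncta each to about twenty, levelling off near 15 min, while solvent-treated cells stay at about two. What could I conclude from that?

Let's sketch the two curves: one stays at two puncta per cell, and the other climbs to twenty. Could imaging cause that? We take about sixty shuttered frames at modest power, and the solvent cells get the same light, temperature and addition. We would need drug-specific photodamage, and we have little reason to expect it under these conditions.

Next we ask whether counting could manufacture the rise. Focus drift or bleaching can move objects across a threshold, but with the same settings these should affect both groups. Neither plausibly gives a tenfold increase only with drug in three platings, and the raw movies will show whether spots really emerge. Counting does limit what the plateau means, since puncta could keep brightening or merging while their number stays steady.

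Then we have the temperature. Membrane traffic and diffusion are generally slower at 30°C than at 37°C, which could shift the timing appreciably. It cannot explain the difference between groups, so we simply report it alongside the rate.

We can conclude that 0.5 µM eflucimibe rapidly redistributes ACAT1-EGFP into puncta in these cells, raising their number about tenfold and reaching a plateau near 15 minutes at 30°C. That time includes drug entry as well as the cellular response. What the puncta are, whether they remain part of the ER, and whether catalytic inhibition causes them are questions for follow-up experiments.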